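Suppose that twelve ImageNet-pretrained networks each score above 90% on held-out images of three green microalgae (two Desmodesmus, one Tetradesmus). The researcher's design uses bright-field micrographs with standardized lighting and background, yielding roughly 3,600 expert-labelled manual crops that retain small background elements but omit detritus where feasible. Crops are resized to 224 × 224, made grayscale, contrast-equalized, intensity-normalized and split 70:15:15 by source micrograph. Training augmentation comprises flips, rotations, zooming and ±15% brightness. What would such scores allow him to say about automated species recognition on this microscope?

The crops retain a little background, and a network will use debris or illumination to label an image if those happen to track the species. For that to explain accuracy above 90%, against roughly 33% by chance for balanced classes, a species-specific cue would have to appear in most crops, survive preprocessing and recur in separate micrographs.

That is unlikely here. Lighting and background are standardized, grayscale conversion removes colour casts, and equalization, normalization and brightness augmentation make overall exposure a poor guide. Detritus is mostly cropped out, and splitting by source micrograph prevents a network from scoring well by recognizing a field it saw in training. Meanwhile, the algae dominate each crop and offer strong cues in cell outline, arrangement within the colony and the presence or form of spines. Morphology is much the likelier basis for the scores.

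He can therefore say that these three species can be recognized automatically, with better than 90% accuracy, from manually cropped bright-field images taken on this microscope under his protocol. A 15% test share is about 540 crops, giving a rough 95% sampling margin of two to three percentage points, somewhat wider if crops from one micrograph are alike. Small differences between networks would not establish a winner, but success across all twelve indicates that the result does not depend on a lucky architecture. Standard transfer learning is adequate for this task.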